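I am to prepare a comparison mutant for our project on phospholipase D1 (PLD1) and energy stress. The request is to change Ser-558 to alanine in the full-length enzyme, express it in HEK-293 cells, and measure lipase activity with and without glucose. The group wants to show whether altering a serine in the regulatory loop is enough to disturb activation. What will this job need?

An alanine in this loop makes me pause, because of Ser-505. At that position, alanine seems to destroy basal activity, although this is hardly proven. An enzyme with no activity cannot respond to anything, so its silence would tell me nothing about phosphorylation. For that site I would choose S505Q, which stays active at rest but loses AMPK phosphorylation and activation by glucose deprivation.

My residue is 558, however. It is not an AMPK target, and alanine there leaves PLD1 both active and responsive. Sharing a loop with Ser-505 is no reason to change the substitution, since the choice rests on measured basal activity. There is nothing here for glutamine to fix.

The ordinary workflow will do. I'll sequence the whole construct, transfect it beside wild type and empty vector, and run an expression blot. I'll compare vector-subtracted activities at matched expression, first in fed cells and then after glucose removal. I'm ordering the S558A primers as requested.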